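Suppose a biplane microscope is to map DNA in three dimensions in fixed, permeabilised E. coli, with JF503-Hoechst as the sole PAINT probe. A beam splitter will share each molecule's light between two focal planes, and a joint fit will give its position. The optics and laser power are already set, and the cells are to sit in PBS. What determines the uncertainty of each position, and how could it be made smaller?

Each bound probe supplies N detected photons per frame, each an imperfect sample of its position. Assuming that photon noise dominates and the spot shapes stay constant, the uncertainty along any axis is σ ≈ k/√N, where k depends on the optics and depth. Splitting the light creates no photons, and extra frames only add other binding events. Improving each position therefore requires more light per event.

PAINT blinks through binding, which makes the buffer seem irrelevant, but the buffer also affects N. In these cells, the probe is brighter in Tris with cysteamine (MEA) than in PBS, while events still last roughly 20–50 ms.

For two buffers, σ₂/σ₁ ≈ √(N₁/N₂). The usual reduction in uncertainty for this probe, about a third, thus corresponds to roughly twice the photons under our assumption. The exact axial improvement also depends on background and optics.

Nothing in this argument identifies the helpful ingredient, which could be pH, salt, Tris or MEA. Use the full mixture on the biplane instrument: fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, brought to pH 8.0 after adding MEA.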